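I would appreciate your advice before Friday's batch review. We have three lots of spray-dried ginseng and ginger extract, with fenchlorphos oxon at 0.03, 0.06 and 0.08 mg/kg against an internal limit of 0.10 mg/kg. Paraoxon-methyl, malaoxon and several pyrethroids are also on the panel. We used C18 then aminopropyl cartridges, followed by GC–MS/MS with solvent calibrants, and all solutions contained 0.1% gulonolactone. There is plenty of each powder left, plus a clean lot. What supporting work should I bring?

Your priority is to learn whether the extract suppresses the signal when gulonolactone is present. Fenchlorphos oxon and paraoxon-methyl can appear at around half their actual concentration in this arrangement, although analysts expect oxons to be enhanced. The protectant that improves other pesticides may, together with matrix, be the cause. Good precision and correct ion ratios will not rule this out.

1. Quarantine the two higher lots today. Provisional doubling puts them at 0.12 and 0.16 mg/kg. The lowest becomes 0.06, but treat the analyte as not quantifiable in all three for now. Do not double malaoxon, other oxons beyond this pair, or any result already compensated for matrix.
2. Check the cartridges using spiked extract. Aminopropyl with ethyl acetate elution is reasonable after C18. Switching to PSA risks substantial oxon losses, while plain silica can trap polar metabolites.
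3. Spike the clean lot at 0.05, 0.10 and 0.20 mg/kg, both before extraction (C) and after cleanup (B), and prepare equivalent solvent standards (A). Run triplicates with gulonolactone and triplicates without it, subtracting the unspiked response.
4. Locate any shortfall. B/A − 1 gives the matrix effect, C/B the preparation recovery, and C/A the apparent recovery, R. Rework the preparation if C/B is poor. If B/A is poor, address the calibration or protectant. Measured/R can now replace doubling, though it remains an estimate.
5. Choose conditions for each compound, demanding R of 70–120% and RSD no higher than 20%. The oxons may need their own protectant-free injection while cyhalothrin and deltamethrin keep the additive. Matrix-matched calibration and standard addition are alternatives. Revalidate every analyte if you alter the protectant.
6. Test the chosen remedy with an independently prepared 0.10 mg/kg spike, then remeasure all three lots.

Bring those new values to the review. The factor of two rests on slender evidence and an unconfirmed mechanism, so your powder could behave differently.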